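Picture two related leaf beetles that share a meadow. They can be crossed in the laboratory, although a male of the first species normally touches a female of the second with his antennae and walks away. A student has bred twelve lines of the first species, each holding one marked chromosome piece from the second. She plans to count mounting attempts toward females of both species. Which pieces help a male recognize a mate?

Think about what she's asking one piece to do. If the foreign female gives him several reasons to leave, removing one still leaves him walking away. She could record zeros for a piece that really matters.

So give him a closer call, an F1 hybrid female. Check that she bears the foreign cue, that ordinary males sometimes mount her but prefer their own kind, and that males with the entire donor chromosome prefer her. Had they been reasonably willing to mount pure foreign females, you could skip this substitution.

Now, half of each line meets hybrids and half meets its own species. Calculate the proportion mounting hybrids minus the proportion mounting their own females. Run Fisher's exact test per line, apply Holm's correction, and look for positive values that stand apart from the other lines.

Why stay within a line? Because foreign DNA or a marker can make males sluggish, and beside unmodified beetles, sluggishness can pass for altered taste.

This idea has only slim support, from flies, so retest any hit on its own females, coated with either donor pheromone or solvent.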